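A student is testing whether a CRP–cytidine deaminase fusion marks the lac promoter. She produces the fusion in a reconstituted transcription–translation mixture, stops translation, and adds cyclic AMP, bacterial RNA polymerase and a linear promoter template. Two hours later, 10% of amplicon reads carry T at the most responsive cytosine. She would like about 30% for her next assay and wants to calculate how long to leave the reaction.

First establish whether edited copies can lose ground to unedited ones, because that decides the form of the equation. Let f be the edited fraction and k the conversion rate. New edits appear at k(1 − f). If their carriers multiply more slowly, by a rate difference d, then

df/dt = k(1 − f) − d × f(1 − f).

In living bacteria, d can grow as costly edits collect across the genome. This probably explains why editing there can peak at around a day and then decline, making it necessary to measure the best harvest time.

Her linear templates sit in a reconstituted mixture and are never replicated. Thus d = 0, and integration from f = 0 gives the ordinary accumulation law:

f = 1 − exp(−kt).

Her measurement gives k = −ln(0.90)/2, or about 0.053 per hour. Reaching 30% takes t = −ln(0.70)/k, or about 6.8 hours.

She should incubate for roughly seven hours and check the product. Fading enzyme activity or transcription could leave her short of the target, but waiting will not reverse the conversion already achieved.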